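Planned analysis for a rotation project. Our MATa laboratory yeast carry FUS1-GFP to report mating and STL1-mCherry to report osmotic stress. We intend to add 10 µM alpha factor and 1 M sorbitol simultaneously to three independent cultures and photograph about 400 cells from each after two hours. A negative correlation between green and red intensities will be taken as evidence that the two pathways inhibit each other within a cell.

Amendment: The osmolyte will be 0.75 M KCl, and correlations will include only viable cells. With pheromone present, sorbitol can kill about one cell in three, while KCl should kill closer to one in twenty. Dead cells can appear red without making GFP, creating a negative correlation without any pathway inhibition. Since losses may differ by strain, we will count the fraction stained by 0.01% methylene blue under combined, single and no treatment. Exclusion will be independent of both reporters, its extent will be reported, and a reporter-free control will identify spurious red fluorescence.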